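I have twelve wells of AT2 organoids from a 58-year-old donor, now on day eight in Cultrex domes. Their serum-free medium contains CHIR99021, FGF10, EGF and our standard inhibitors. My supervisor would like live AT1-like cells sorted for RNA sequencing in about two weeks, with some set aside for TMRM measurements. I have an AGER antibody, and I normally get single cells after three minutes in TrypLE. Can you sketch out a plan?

On day ten, add a LATS inhibitor to exactly the medium you use now, with CHIR99021, FGF10 and EGF left in. Try 10 µM TRULI, feeding every two to three days until day seventeen. Common protocols also take away the Wnt activator and growth factors, but AGER comes up without that step, and it can make adult organoids compact, unhealthy and very difficult to get apart alive.

Your three-minute digest will probably be too brief. Use about 1 mL of TrypLE per six-well plate well at 37°C, pipetting and checking at four-minute intervals for as long as thirty minutes. When most cells are single, add 10 mL of cold wash medium and spin at 400 × g for five minutes.

Gate on AGER, as AT2 cells will remain, and expect mostly transitional profiles. Rewarm before TMRM and include an uncoupler control.

Harvest spare domes first. This approach was established with heregulin-1 rather than EGF, and its viability benefit hasn't been measured. Count live AGER-positive singlets, and compare with stained whole organoids to catch lost cells or epitopes.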